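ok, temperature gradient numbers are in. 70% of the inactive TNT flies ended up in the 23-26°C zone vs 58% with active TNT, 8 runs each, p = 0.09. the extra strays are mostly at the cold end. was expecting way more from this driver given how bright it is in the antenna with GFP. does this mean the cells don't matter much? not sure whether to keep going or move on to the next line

No, the cells could still matter, and I'd give this line one more focused experiment. Your numbers put the effect somewhere between roughly zero and 25 percentage points, so eight runs haven't settled it. Extra strays at the cold end would also fit a loss of cold avoidance, which the overall zone score dilutes.

First, rescore your existing runs as the fraction below 23°C, treating that as exploratory. Then test fresh flies in a two-choice assay, 25°C against 20°C and against 15°C, with 25 against 30°C to check specificity. Use 15 to 20 runs per genotype, interleave them and swap sides. Flies slow down and get stuck in the cold, so check that the active TNT flies walk normally at 25°C.

Include UAS-TNT without the driver and driver-only flies, in matched backgrounds. Inactive TNT can itself weaken a behavior, so normal flies may score above your 70%. It may not happen with this driver, but these controls will tell you. Use them for normal performance, and inactive versus active TNT for the loss due to silencing.

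Meanwhile, look at where that GFP is. Most antennal neurons are olfactory, and the cold sensors are just a few cells in the arista and sacculus, so a bright driver can miss many of them. Partial coverage is my best bet for a modest effect. Another possibility is incomplete silencing, which you can test with Kir2.1.

If cold avoidance drops clearly, keep going. If the driver misses those cells, or both silencers do little compared with the non-expressing controls, move on. Wild-type flies with their third antennal segments removed make a handy positive control for how big an effect your setup can show.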